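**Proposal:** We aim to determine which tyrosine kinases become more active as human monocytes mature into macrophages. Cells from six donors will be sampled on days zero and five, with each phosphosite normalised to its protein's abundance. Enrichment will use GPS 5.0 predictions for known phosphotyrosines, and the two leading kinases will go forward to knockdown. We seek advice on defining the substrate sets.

**Review:** Most readers would worry that differentiation changes protein levels, but your normalisation covers that. My concern is that individual candidates must be distinguished using lists cut from separate rankings. Wherever rankings agree near the top and diverge lower down, a more selective cut makes the lists more alike.

Your rankings are the GPS tyrosine models, whose best scores may converge on familiar, well-annotated sites. That explanation is unconfirmed, but the behaviour is known: overlap grows between the 15% and 4% false-positive settings, and joins kinases from distant families. Choosing 4% for rigour could have you knocking down a kinase that merely shares predictions with the active one.

Please state that stricter need not mean more distinct, and make 15% your provisional setting. At 15%, 9% and 4%, tabulate site coverage and the number of kinases with a Jaccard index (intersection divided by union) of roughly 0.5 or more against another. Assess study bias by checking whether widely catalogued sites attract more kinases at 4%. Select the lowest overlap compatible with adequate coverage, and if a leading kinase still has a strongly overlapping partner, take both forward.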